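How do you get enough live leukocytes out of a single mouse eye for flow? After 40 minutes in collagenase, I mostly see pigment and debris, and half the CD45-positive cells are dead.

You're probably overdigesting, and including too much pigmented tissue. I'd dissect first and cut the digestion to 15 to 20 minutes. Open the eye at the limbus in cold medium, discard the lens, and keep only the compartment you need. For uveitis, that usually means retina, vitreous and the dissection fluid, which holds many of the loose leukocytes. Process iris and choroid separately, since they bring most of the pigment.

Mince in about 0.5 ml of RPMI with 2 to 5% serum, 0.5 to 1 mg/ml collagenase D and 0.1 mg/ml DNase I, and digest at 37°C. Triturate gently with a wide-bore tip, quench in cold buffer with serum and 2 mM EDTA, filter at 70 µm, and spin at 350 g for five minutes. Inflamed retina often needs only mechanical dissociation.

Use Fc block, a near-infrared viability dye, bright CD45 and counting beads, and acquire the whole tube. Include a CD45 FMO, because autofluorescent debris can pass for dead leukocytes. Run a little spleen alongside, with and without enzyme, to tell digestion damage from rough handling.

A healthy retina yields only a few thousand leukocytes at best, mostly microglia, while an inflamed one can give tens of thousands or more. If debris still dominates, spin through 30% Percoll and keep the pellet, pooling eyes if possible to offset the losses.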